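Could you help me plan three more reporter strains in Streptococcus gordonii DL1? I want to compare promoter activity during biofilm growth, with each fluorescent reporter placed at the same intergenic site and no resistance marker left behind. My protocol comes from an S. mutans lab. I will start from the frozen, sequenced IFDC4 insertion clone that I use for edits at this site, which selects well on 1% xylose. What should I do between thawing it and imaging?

You can go straight to the replacements.

Extra groundwork is needed when one of these cassettes enters an unproven strain or locus. Versions that look equivalent in S. mutans can be far apart elsewhere. In DL1 at spxB, for example, XylR(A7T) selects about a thousandfold and XylR(A7S) barely selects at all. For a new insertion, I would have you sequence the cassette and measure selection first.

Your frozen clone already selects well, and you are keeping its cassette, host and locus. Changing the incoming reporter does not alter how xylose acts on the cells that remain unedited, so there is nothing new to compare.

1. Streak the clone from the freezer on medium containing the cassette's antibiotic and no xylose.
2. Assemble each reporter between the flanking regions you normally use for this site, and check that the products are the right size.
3. Grow the clone and make it competent by your usual procedure. Divide the culture into three transformations and a control without DNA.
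4. Add one construct to each transformation. Allow your normal recovery period without xylose or the cassette's antibiotic, since the cells you want will lose that resistance.
5. Spread dilutions on agar containing 1% (wt/vol) xylose and incubate as usual. The control shows the ordinary background of surviving unedited cells.
6. Pick several colonies for each construct and restreak them to obtain pure clones.
7. Confirm loss of the cassette's antibiotic resistance, and use PCR across the site to identify the intended replacements.
8. Sequence each reporter and its junctions, then freeze the confirmed strains.
9. Grow the biofilms side by side, including unmodified DL1 to measure background fluorescence.

Streak out your existing clone today, and run all three transformations from the same culture.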